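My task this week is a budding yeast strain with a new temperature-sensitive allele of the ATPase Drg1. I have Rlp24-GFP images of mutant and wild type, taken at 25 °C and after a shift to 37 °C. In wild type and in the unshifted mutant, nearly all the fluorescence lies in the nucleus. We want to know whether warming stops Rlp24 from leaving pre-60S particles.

The usual approach is to look for the tagged substrate building up in the cytosol, and its weakness is that fluorescence cannot separate free from bound protein. That matters when the cytosol is bright to begin with, as with RPL24C-YFP in Arabidopsis, where a block can lower the total. My Rlp24-GFP starts out nuclear, so that difficulty does not arise. I will keep this reporter.

After checking that acquisition settings match, I will measure mean cytosolic intensity, avoiding vacuoles, and subtract background. I will compare the shifted mutant with both its unshifted culture and the shifted wild type, since heat itself affects ribosome production. The spread among control cultures will tell me how large a rise is convincing. I can also report (cytosol − background)/(nucleus − background), remembering that a fading nucleus alone would raise it.

If the cytosol brightens specifically in the warmed mutant, I will read that as evidence of failed release. Finding more Rlp24 in cytosolic 60S gradient fractions would confirm that it remains attached.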